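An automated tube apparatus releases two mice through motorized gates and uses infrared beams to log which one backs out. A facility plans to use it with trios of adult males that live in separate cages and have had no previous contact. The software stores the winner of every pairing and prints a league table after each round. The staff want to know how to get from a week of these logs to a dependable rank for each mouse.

Contest records yield rankings even when no hierarchy exists. Three pairings have eight possible outcomes, and six form a tidy ladder, so coin flips produce a linear order three quarters of the time.

Information must therefore come from repetition. If one mouse wins independent contests with probability p, successive results agree with probability p² + (1−p)². This equals one half for an even pair and approaches one only when the relationship is lopsided.

Automation records that imbalance but does nothing to create it. Strangers meeting solely in a tube tend to keep reversing for about a week, probably for lack of territorial interaction. It follows that the main task is to provide that interaction first.

1. Select males from different litters, within two weeks of age and about two grams. House them individually for five to seven days and thereafter.
2. Since residence can favor one opponent, stage resident-intruder encounters in both cages of every pair. This gives n(n−1) sessions, or six per trio, each lasting 30 to 60 minutes under dim red light.
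3. Sum fleeing, avoidance, curling up and upright fending into durations A and B. Taking A/(A+B) cancels the encounter's overall intensity. Larger values predict lower rank, which attacks and closely matched weights do not.
4. Program two round robins daily, in opposite orders, for at least seven days.
5. Update Elo ratings by K(S−E), where K is a fixed step, S is one for a win or zero for a loss, and E is the expected win probability.
6. Calculate the fraction of ranks retained between rounds and each pair's run of repeats, limited to three and reset to zero by a reversal. Compare both with simulations at p = 0.5, and require four rounds of unchanged ranks.

The biological premise comes from one laboratory's C57BL/6J males and has mixed support elsewhere. Test it on this apparatus with time-matched trios that receive only tube contests.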